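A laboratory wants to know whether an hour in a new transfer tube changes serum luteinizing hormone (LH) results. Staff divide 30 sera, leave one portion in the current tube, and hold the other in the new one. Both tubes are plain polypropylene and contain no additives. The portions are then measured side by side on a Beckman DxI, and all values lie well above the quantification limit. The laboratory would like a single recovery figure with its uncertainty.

Sporadic, many-fold rises in Beckman LH arise with heterophile blocking tubes, probably through added mouse antibodies meeting the assay's anti-mouse particles. These tubes add nothing, so an ordinary proportional model is appropriate.

If the new tube preserves a relative fraction k, then new = k × current × measurement error. Taking logarithms gives d = ln(new/current) = ln(k) + noise. Averaging reduces the noise, so estimated recovery is exp(mean d). Its 95% interval is exp(mean d ± 2.045 × s/√30), where s is the standard deviation of d.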